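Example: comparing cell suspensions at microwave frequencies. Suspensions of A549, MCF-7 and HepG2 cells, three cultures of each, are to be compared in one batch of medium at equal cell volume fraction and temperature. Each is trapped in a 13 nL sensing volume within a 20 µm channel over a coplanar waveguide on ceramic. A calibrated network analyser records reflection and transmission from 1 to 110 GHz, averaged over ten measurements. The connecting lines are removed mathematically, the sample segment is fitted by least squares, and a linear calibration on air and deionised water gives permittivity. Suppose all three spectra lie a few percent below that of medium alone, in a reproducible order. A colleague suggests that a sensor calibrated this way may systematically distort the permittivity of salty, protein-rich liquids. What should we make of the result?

Neither calibration standard conducts appreciably, whereas culture medium does. At roughly 1.5 S/m, its ions add about 27 to the imaginary permittivity at 1 GHz, but under 3 at 10 GHz. Some error in absolute values is therefore plausible, especially at the bottom of the band.

To change the comparison, though, that error would have to differ between samples enough to reorder them. All share the same medium, temperature, channel and calibration, and their permittivities lie within a few percent of one another. Over so narrow a range, a smooth distortion acts as a common offset and scale factor. The offset cancels against medium, and a 10% scale error would merely turn a 3% decrease into 2.7% or 3.3%, preserving the order.

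The result stands. Cells lower the permittivity because membranes, proteins and other solids replace highly polarisable water. At equal volume fraction, the reproducible order indicates real dielectric differences among these three lines, plausibly reflecting their water content. We should report each spectrum relative to medium, with the spread across its three cultures.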